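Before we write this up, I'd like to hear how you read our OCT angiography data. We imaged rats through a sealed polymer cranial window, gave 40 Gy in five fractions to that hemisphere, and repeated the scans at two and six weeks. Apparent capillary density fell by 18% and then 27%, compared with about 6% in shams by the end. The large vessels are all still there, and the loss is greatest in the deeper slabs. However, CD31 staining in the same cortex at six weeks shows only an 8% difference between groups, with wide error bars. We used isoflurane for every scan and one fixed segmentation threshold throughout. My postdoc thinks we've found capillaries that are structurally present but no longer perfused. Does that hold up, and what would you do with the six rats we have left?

It doesn't hold up yet. My first bet is weaker OCT signal in the irradiated rats, from window haze, tissue growth beneath it or edema. With a fixed threshold, that erases deep capillaries while sparing large vessels. Next comes slow flow under isoflurane, then true nonperfusion. Your CD31 interval may also include the roughly 21-point excess loss, so the methods may not disagree.

Before using any rats, plot structural OCT signal relative to noise by depth and session. Reanalyze at matched signal quality, and degrade baseline scans to six-week quality. If that reproduces the loss, optics could explain it. Check the B-scans too, for haze within the polymer or a layer beneath suggesting regrowth. Irradiation can degrade cemented acrylic windows, which shams don't control for, though this may not apply to your polymer or wavelength. If your irradiated windows are hazier, next time implant after radiation or sham treatment, giving up the baseline, or first verify that glass stays clear.

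Then rescan all six with matched focus, temperature, isoflurane and CO2, adding a longer interscan interval if possible. Capillaries that reappear were probably flowing slowly.

Finish with intravenous fluorescent tomato lectin about five minutes before fixation, under the same anesthesia, and co-stain for CD31. Count blind, by depth, against the opposite hemisphere and any remaining shams, treating each rat as one observation. Keep the windows to measure clarity at your OCT wavelength.

An excess of CD31-positive, lectin-negative segments would support your postdoc. Without that, report reduced OCT-detectable capillary density and leave the mechanism open.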